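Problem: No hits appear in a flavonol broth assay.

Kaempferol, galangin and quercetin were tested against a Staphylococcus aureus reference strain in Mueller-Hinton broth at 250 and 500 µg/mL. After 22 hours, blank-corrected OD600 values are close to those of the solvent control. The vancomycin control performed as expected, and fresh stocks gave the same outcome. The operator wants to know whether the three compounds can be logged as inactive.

Possible cause: Both doses may lie above the inhibitory range. With some flavonols, growth can resume at twice or four times the MIC, so these wells cannot exclude activity further down.

Remedy: Retest each compound at every twofold step from 8 to 512 µg/mL, with equal solvent throughout and matching cell-free blanks. Retain the upper steps, because some flavonols need high doses or kill without regrowth. For every concentration, compute percent inhibition as 100 × [1 − (test − compound blank)/(solvent control − medium blank)]. Pursue anything reaching roughly 50% anywhere in its row.

Confirmation: Repeat promising rows over 2–512 µg/mL, or lower if needed, and take hourly readings for 24 hours. This behavior is thinly documented and results vary between laboratories, so verify it in your strain.

Reporting: Give the lowest concentration that reproducibly prevents growth, plus any higher ones where growth occurs. A "greater than" MIC requires growth across a complete series. Meanwhile, log "no inhibition at 250 or 500 µg/mL after 22 hours; MIC not determined."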